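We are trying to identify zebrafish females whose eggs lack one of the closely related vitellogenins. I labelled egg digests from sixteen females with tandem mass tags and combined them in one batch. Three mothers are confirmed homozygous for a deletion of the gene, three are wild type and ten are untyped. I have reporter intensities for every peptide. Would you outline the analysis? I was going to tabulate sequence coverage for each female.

Base your calls on intensity relative to the three deletion channels. In a mixed batch, a negative channel can register nearly all of the target's detected peptides, probably through co-isolation and reporter interference. Coverage and peptide counts could therefore make every female look positive. Coverage helps, alongside abundance, only when samples are run separately.

First, discard peptides matching any other vitellogenin and normalise the channels for loading. For each remaining peptide, divide each female's intensity by the mean of the deletion channels. Check that an abundant relative stays reasonably steady.

Next, use the wild types to see how large a real difference is. It may approach tenfold, but can be only two- to threefold in some batches or for weak peptides, so do not borrow a cutoff. Females consistently well above the deletion controls are probably positive, those matching them are probably negative, and ambiguous ones remain unresolved.

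Finally, confirm the calls by genotyping fin clips, because background intensity cannot exclude very low expression.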